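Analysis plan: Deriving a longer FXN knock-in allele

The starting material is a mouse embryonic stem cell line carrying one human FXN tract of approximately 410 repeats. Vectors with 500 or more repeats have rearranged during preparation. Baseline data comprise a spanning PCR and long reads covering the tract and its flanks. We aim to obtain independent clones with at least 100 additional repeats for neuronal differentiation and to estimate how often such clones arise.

The primary treatment will be one adjacent double-strand break made by wild-type Cas9. We will not rely on a nickase, despite its cleaner flanks, because its ability to expand C9orf72 repeats may not carry over to FXN. We anticipate unchanged length in most cut clones and gains of roughly 100–240 repeats in about 3%.

1. We will select a guide cutting unique sequence approximately 15 bp from the tract, piloting upstream and downstream positions separately if both are available.
2. Two million cells will be electroporated with 120 pmol Cas9 protein precomplexed with 230 pmol guide RNA. No donor or selection will be used. Untreated cells will be subcloned in parallel.
3. Cultures will start on feeders and pass to gelatin on day two. Colonies will be picked on day ten.
4. We will collect 300 colonies. The number needed for a 95% chance of at least one expansion is ln(0.05)/ln(1−p), where p is the expansion frequency, so this covers rates down to about 1%.
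5. Each clone will be classed as longer, unchanged, shorter or unresolved by spanning PCR against parental DNA. Reactions without product will be classed as unresolved, since deletion of a primer site could explain them.
6. An expansion will count only after long reads establish its length, purity and degree of mosaicism. We will report confirmed expansions over clones screened, with an exact binomial 95% interval and the number unresolved.
7. Both flanks will be sequenced, as small indels are likely. Differentiation experiments will include cut, unexpanded siblings to control for them. Any further round will require rechecking the guide site.

The planning rate rests on little evidence and could plausibly lie between 1% and 10%. Because other laboratories' findings are mixed, we will check it on the first plate and adjust the colony number accordingly.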